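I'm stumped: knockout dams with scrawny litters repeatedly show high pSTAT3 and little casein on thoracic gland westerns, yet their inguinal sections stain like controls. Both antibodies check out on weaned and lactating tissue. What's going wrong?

My best bet is that both results are right and the thoracic glands are involuting. Gland pairs can regress independently, so normal inguinal staining doesn't exclude this, and the lost milk could explain the scrawny litters. The knockout may affect thoracic glands more, or weak litters may abandon some teats, where milk stasis activates STAT3 and reduces casein locally. Because you blot one position and section another, gland and assay are confounded.

Next time, photograph all five pairs and record pup deaths and which teats are being suckled. Then weigh and split both the third (thoracic) and fourth (inguinal) glands from each dam, however shrunken, freezing half and fixing half. Do the same for controls, harvesting on the same lactation day straight from the litter, and compare genotypes within each position. Alveolar loss with high pSTAT3, raised cleaved caspase-3 and low pSTAT5 would confirm involution, and finding it only in unsuckled glands would support stasis. Any thoracic blocks you already have could show involution now.

To test whether it is secondary, give each dam eight to ten vigorous wild-type foster pups soon after birth. If the difference disappears, suckling was responsible. If it persists in suckled glands, a regional knockout effect is likely. Examine the third gland in virgin and late-pregnant females to exclude failed development and, for a conditional allele, check recombination at both sites.

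If the halves of one gland disagree, look at sampling and assay. Thoracic samples readily pick up muscle, which dilutes casein but explains high pSTAT3 less well, so blot for keratin 8, skeletal myosin and total STAT3. Staining can also saturate and hide reduced casein, so titrate the antibody. Should the thoracic sections be full of neutrophils, investigate mastitis.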